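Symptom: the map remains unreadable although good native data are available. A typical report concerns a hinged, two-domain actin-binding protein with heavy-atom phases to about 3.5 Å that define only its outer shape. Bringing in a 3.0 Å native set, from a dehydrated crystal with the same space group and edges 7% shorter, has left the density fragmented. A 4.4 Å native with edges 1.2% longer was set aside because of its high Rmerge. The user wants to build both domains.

The likely cause is that shrinkage rearranged the domains, so a single averaging operator superimposes unlike density. Return to the original phases and average with the 4.4 Å set, starting near the identity operator. A similar cell outweighs resolution at this stage, and high Rmerge may merely reflect multiplicity, so check I/σ and Rpim. If secondary structure becomes clearer, extract the density of each domain and search with it separately against the 3.0 Å data by molecular replacement. Build there once the combined solutions give interpretable density for both domains.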